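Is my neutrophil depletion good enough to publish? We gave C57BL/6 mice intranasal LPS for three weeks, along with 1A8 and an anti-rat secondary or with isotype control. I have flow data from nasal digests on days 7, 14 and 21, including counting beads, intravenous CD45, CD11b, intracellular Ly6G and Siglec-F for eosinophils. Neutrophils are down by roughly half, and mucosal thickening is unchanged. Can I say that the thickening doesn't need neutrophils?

Split your neutrophils by Siglec-F and recalculate depletion for each subset on each day before claiming that. Over weeks, these antibodies can suppress nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones. Your "half" could mean that both were halved, or that one nearly vanished while the other stayed.

Gate live, single, intravenous-label-negative CD11b+ leukocytes that stain for intracellular Ly6G. Remove any Siglec-F exclusion gate, since it discards neutrophils too, and define eosinophils as Siglec-F+ Ly6G−. Set the split with a fluorescence-minus-one control.

For each subset, calculate 100 × (1 − mean treated count / mean same-day isotype count), with a confidence interval. Show counts and percentages beside the totals, and apply your success threshold to each subset.

If Siglec-F− cells persisted, unchanged thickening cannot rule out their involvement. Your claim covers only the cells you removed, for as long as they stayed low.

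Evidence for this unevenness is limited and labs disagree, so let your own files show whether it happened.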